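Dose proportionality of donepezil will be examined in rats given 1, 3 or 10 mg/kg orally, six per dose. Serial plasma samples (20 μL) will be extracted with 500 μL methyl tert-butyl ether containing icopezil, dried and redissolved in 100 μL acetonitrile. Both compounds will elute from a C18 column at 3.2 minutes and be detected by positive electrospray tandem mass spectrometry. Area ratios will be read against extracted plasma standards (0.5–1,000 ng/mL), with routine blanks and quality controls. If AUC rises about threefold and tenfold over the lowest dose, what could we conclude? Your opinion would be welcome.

The detector responds to ions of a selected mass and fragment, so its signal depends on ionisation efficiency as well as on the amount of donepezil. Plasma lipids that survive extraction could suppress or enhance that signal. To distort proportionality, however, the effect would have to vary with dose and affect donepezil differently from icopezil. The two are similar amines eluting together, so they meet the same interfering material at the same moment. Ether extraction of only 20 μL gives a fairly clean sample, and the extracted plasma standards experience much the same matrix. Any remaining error should be small and similar across groups, leaving the AUC ratios essentially intact.

Something else could also contribute to the donepezil signal. Icopezil is about four mass units lighter, which the instrument readily resolves, and the main demethylated, oxidised and conjugated metabolites have different masses too. An appreciable constant background or carryover would show in the blanks. Detector saturation could conceal a greater than proportional rise, but it would also bend the calibration curve and make the high quality controls fail. If absorption or clearance were substantially saturated, this assay should therefore show AUC ratios departing from three and ten.

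You could conclude that total plasma exposure to donepezil is approximately dose proportional from 1 to 10 mg/kg orally in these rats, meaning that apparent oral clearance, CL/F, is roughly constant. Report dose-normalised AUCs and the slope of log AUC against log dose, which should be near one, with its confidence interval. The conclusion applies to this dose range and regimen, and it does not give absolute bioavailability, which would need an intravenous group.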